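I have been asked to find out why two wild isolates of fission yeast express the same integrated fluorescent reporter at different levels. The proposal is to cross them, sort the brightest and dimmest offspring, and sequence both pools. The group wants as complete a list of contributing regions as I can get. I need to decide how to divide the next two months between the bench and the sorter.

What will I really be selecting? Each offspring inherits long parental blocks, and the sorter sees only their net effects. Another sort enriches the same blocks, whereas another meiosis shortens them.

With a TDH3 reporter in budding yeast, three meioses expose considerably more loci than one, and sorting twice more doesn't recover the difference. Fission yeast lies outside that case, so I'll take three as my starting point without assuming it is the optimum. Even in budding yeast the outcome differs from lab to lab, and two more cycles are costly, so I want my own comparison.

I'll freeze some first-generation progeny and intermate the rest through two more meioses, never selecting on brightness. From both generations I'll sort the 5% tails of size-corrected fluorescence, along with a fluorescence-blind sort for estimating false discoveries.

My working expectation is clearly more peaks in the third generation at an equal false discovery rate. That would justify the cycles in future, while a tie would send the time to replicates. I'll start the cross this week and reserve the sorter for after meiosis three.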